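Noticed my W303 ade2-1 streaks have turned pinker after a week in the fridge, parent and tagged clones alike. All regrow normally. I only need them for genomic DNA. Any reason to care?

No, they're fine for genomic DNA. The ade2-1 mutation blocks adenine synthesis, so once the cells use up the adenine in the plate, an intermediate accumulates and forms a red pigment in the vacuole. The colour keeps deepening as plates age, even in the fridge, and seeing it in the parent and tagged clones alike is just what you'd expect.

Pick a colony into YPD, grow it overnight and do your usual prep. The pigment won't interfere with a standard extraction or PCR. If you prefer paler cells, add adenine to about 40 mg/l, but there's no need to restreak.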